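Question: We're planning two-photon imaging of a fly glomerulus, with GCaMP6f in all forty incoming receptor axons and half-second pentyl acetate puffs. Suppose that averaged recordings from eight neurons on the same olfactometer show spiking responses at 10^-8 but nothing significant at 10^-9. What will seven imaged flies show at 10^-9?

Best answer: Count how many sources feed each measurement. Combining sources preserves whatever they share while their unrelated fluctuations partly cancel, so even a noisy instrument can win by collecting from enough of them.

Your spike average contains eight neurons, whereas your images will contain 280. One added spike per cell could vanish from the former, leading you to call an effective dose inert.

With clear firing just one step higher, I'd predict a small, detectable calcium response despite the electrode null. Pooling probably explains this advantage, though the evidence is limited, and correlated firing or poor optics could erase it. Draw one region around the labeled terminals, average repeated puffs per fly, and check that ΔF/F exceeds solvent and increases at 10^-8. Should you go on to compare treatments, read the images alongside spike dose-response curves, since terminals can change without any change in receptor sensitivity.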